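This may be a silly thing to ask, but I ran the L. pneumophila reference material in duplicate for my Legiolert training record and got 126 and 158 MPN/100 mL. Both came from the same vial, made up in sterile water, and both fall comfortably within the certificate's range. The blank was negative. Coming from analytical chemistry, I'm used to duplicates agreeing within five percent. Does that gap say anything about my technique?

No, that's good agreement, and nothing here suggests a problem with your technique. Both results are within the certified range and your blank was negative.

The difference from chemistry is that you're counting a small number of organisms rather than a vast number of molecules. Even from a perfectly mixed bottle, two portions contain different numbers of cells by chance, and the MPN adds uncertainty because it estimates that number from which wells turn positive. At this level, the 95% confidence interval on a single result extends roughly 30 to 50 percent either way, so your two intervals overlap widely. Agreement within five percent would be mostly luck.

Microbiologists usually compare counts on a log scale. Yours are 2.10 and 2.20, a gap of just 0.10 log, and gaps of 0.2 log are unremarkable for MPN duplicates. Technique problems would show up as results that repeatedly run high or low against the reference value, or duplicates that keep exceeding your lab's precision limit.

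For your training record, enter both results with their confidence limits from IDEXX's MPN software, the certificate range, the blank and the log difference, alongside your lab's duplicate criterion if it has one. I'd submit it for sign-off without repeating the test.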